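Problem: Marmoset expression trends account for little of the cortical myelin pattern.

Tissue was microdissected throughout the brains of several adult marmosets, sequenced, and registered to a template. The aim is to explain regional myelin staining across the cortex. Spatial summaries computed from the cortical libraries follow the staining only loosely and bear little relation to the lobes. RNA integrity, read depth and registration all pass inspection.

Likely cause: The samples were narrowed to cortex too early. Expression varies modestly there, and its trends may be short stretches of brain-wide axes. Partial least squares (PLS) seeks expression that covaries with location, so very different structures can help orient the fit.

Remedy: The first two steps matter most.

1. Restore the subcortical, brainstem and cerebellar libraries from every animal.
2. Remove animal effects with all structures pooled. Centering each structure separately would delete the contrasts you just restored.
3. Build X from centered expression and Y from standardized (|x|, y, z). The absolute value merges the hemispheres.
4. Select the PLS component count by repeated tenfold cross-validation of coordinate prediction within 70% of the libraries. Test on the other 30%, and also withhold entire animals. About three components is a reasonable expectation.
5. Refit to everything and obtain T = XR, with R the fitted rotation matrix. Look for front-to-back, top-to-bottom and midline-to-side patterns.
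6. Extract the cortical scores. Spread them over the surface by distance weighting, tuning the smoothing on withheld scores. Average scores and staining over matching parcels.
7. Fit staining = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, adjusting the terms to your component count.

Confirming the fix: Run the same pipeline with PLS trained on cortex alone, and bootstrap the R² difference. Add spin tests and a coordinates-only model, because smooth maps can match simply through location. If independent expression data exist, refit on the shared genes, apply that model, and correlate regional scores between datasets.

Cautions: The improvement has little evidence behind it beyond one human atlas and could partly come from sample count. The third axis may not appear in every species. Do not assume the same remedy works for PCA, which ignores position.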